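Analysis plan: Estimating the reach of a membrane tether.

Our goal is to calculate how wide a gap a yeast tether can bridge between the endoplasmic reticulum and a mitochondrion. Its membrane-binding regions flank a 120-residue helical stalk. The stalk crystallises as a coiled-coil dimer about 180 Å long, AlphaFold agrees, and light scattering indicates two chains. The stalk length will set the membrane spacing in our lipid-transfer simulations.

Ordinarily the crystal length would go straight into the simulation, but prediction and crystallisation can favour the same wrong packing, and two folded-back chains weigh the same as two straight ones. We could overestimate reach twofold.

We will therefore first collect size-exclusion-coupled small-angle X-ray scattering from the wild-type stalk. The distance distribution's maximum dimension gives length. Plotting ln[qI(q)] against q² gives the cross-sectional radius, Rc = √(−2 × slope), for qRc below 1.3. About 180 Å with Rc of 8–9 Å supports extension, whereas about 90 Å with 10–14 Å suggests four bundled helices. Spacing will follow the supported model.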